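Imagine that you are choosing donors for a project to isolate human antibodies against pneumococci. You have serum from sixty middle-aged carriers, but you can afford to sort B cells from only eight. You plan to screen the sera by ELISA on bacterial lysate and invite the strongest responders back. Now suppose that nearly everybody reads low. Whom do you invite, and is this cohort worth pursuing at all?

Before you dismiss anyone, ask what is on the plate. Adult carriers' sera generally react weakly with the usual mid-log broth lysate. Give them the same amount of protein from a good biofilm and they react more strongly. You could be turning away people with plenty of antibody.

So take a strong biofilm former, such as TIGR4, and grow it both ways. Lyse the two identically, coat separate wells at 2 µg/mL, and run every serum on each at 1:1,000. Choose your eight donors with both columns of numbers in front of you.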